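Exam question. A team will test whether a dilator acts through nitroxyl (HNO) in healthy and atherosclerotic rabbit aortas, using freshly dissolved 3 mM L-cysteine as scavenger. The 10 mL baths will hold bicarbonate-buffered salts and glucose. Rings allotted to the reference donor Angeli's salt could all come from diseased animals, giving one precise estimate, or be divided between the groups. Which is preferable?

Model answer. Deterioration of stored cysteine is no concern, as it will be freshly dissolved.

Concentrating the controls assumes that validation transfers between preparations. Yet local chemistry decides whether a short-lived species is trapped or becomes another active product, so a test may succeed in one tissue and silently fail in another.

In buffer lacking a chelator, as here, newly added cysteine can inhibit Angeli's salt in diabetic rat mesenteric arteries but miss it in healthy ones, probably through copper-dependent HNO oxidation. Should rabbit aorta behave similarly, HNO would falsely appear peculiar to disease.

Divide the rings, testing Angeli's salt with and without five minutes of cysteine in each group. Also include about 26 µM EDTA throughout, since EDTA restores inhibition in the rat vessels. Accept either lower potency or a lower maximum as inhibition, which for the dilator suggests HNO without confirming it. Wherever the reference escapes inhibition, report an unchanged dilator curve as inconclusive.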